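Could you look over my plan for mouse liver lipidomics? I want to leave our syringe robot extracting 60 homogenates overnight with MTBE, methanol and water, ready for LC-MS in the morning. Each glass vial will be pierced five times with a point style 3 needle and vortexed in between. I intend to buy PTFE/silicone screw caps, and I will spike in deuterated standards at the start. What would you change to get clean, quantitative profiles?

Buy plain, unbacked PTFE discs instead. Despite their inert face, PTFE/silicone septa release intense polysiloxanes under this treatment, and discs lower the peaks more than 100-fold. Fit a conical side-port needle (point style 5), because yours will occasionally core them. Discs don't reseal, so hold waiting vials at 4°C and weigh a pierced vial of solvent before and after the night; your standard ratios can hide evaporation. Run blanks through all five punctures and the vortexing with both closures. If the ions spaced 74.019 Da apart drop sharply, go with the discs.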